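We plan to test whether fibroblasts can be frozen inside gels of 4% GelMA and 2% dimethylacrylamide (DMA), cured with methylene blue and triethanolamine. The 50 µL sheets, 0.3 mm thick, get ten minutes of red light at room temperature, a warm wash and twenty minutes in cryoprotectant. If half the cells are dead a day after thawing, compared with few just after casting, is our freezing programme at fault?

Best answer: Cryoprotectant penetration is the usual suspect, but twenty minutes is ample for sheets so thin. Look instead at the brief reaction upstream. Solidifying needn't consume a harmful ingredient, and slow death from the remainder gets charged to whichever step comes next.

Your sheets may retain most of their DMA unreacted as they enter the warm wash. Cells injured then can pass the first stain and die later, so you could spend weeks adjusting a perfectly good freezer programme.

DMA is much gentler on cold cells, probably because they take it up slowly. Polymerise at 4 °C, wash twice at that temperature for ten minutes in 3 mL per sheet, and allow no warming until the medium has been replaced. Keep the prechill uniform and check the modulus, as some GelMA gels come out stiffer. Then judge freezing against unfrozen sheets given the same time in culture.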